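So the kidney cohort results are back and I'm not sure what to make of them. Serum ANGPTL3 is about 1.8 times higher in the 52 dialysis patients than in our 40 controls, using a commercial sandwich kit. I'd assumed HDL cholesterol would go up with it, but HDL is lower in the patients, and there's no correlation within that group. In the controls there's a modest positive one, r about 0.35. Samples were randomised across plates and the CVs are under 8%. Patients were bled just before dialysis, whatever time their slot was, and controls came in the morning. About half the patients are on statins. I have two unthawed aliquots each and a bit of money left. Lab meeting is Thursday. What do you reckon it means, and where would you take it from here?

My best bet is that HDL in dialysis is governed by other things, whatever ANGPTL3 is doing. But I'd check what the kit detects before calling this a rise in active protein. These are the explanations I'd consider, in order:

1. Kidney failure overrides the relationship. Inflammation, low LCAT activity and high triglycerides all lower HDL, and could swamp any benefit from inhibiting endothelial lipase. Adjust for triglycerides, CRP, diabetes, age, sex and statins, using clinical records where possible.

2. The kit is counting inactive forms. Inhibiting endothelial lipase takes trimers, but most serum ANGPTL3 appears to be full-length monomer, and ordinary sandwiches count both. The proportion in dialysis is unknown. Cleavage fragments may also accumulate when the kidneys fail, so ask the manufacturer which domains the antibodies bind. If fragments dominate, remeasure with a pair spanning the cleavage site.

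3. Uraemic serum reads differently, which good CVs don't exclude. Test dilution linearity and spike recovery in about six people per group, and rerun at a higher dilution if they disagree.

4. Sampling contributes. Compare morning patients with controls, and check fasting status and whether blood came from heparin-locked lines. Statins are an unlikely cause of the rise, since they tend to lower ANGPTL3.

Don't make much of the missing correlation yet. The control r has a 95% interval of roughly 0.04 to 0.60, and its difference from zero in the patients gives a p of only about 0.09.

Before Thursday, plot the data by slot and statin use, and fit HDL against log ANGPTL3 with a group interaction. Then spend the money on the dilution checks and an immunoprecipitation and western of about eight per group, using antibodies to both ends. Subdivide the first aliquot when you thaw it and keep the second frozen.

If the excess is full length and dilutes properly, the rise is probably real, but it could still be monomer. If funds allow, measure trimers using one N-terminal monoclonal for both capture and detection, so a monomer's single epitope gives no signal. Check selectivity on size-fractionated serum and against ANGPTL3/8 complex, then compare HDL and the trimer-to-total ratio across groups. Also ask whether the rise tracks triglycerides or ANGPTL3/8. For lab meeting, I'd say that immunoreactive ANGPTL3 is raised in dialysis, with its form and activity still to be established.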